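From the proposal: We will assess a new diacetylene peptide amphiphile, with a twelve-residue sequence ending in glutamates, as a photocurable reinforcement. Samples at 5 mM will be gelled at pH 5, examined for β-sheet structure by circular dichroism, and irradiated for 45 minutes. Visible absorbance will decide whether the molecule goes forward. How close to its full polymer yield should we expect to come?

Reviewer's comment: The decision rests on a single setting, chosen because it pushes hard in the desired direction. Responses often rise and then decline as the push increases, and one point cannot reveal that. Microbiologists meet this when they test bacteria for ultraviolet-induced mutation at one high dose. A strongly mutable strain can appear unresponsive, probably because too few cells survive.

Your high dose is the acidification. I expect it to give less than the full yield, perhaps substantially less, so you risk rejecting a worthwhile molecule. The circular dichroism will not protect you, since peptides with clear β-sheet spectra can hardly react at all.

Please allow for the fact that cancelling charge to obtain a gel can cost polymerization. The likely explanation is that diacetylenes join only from a specific alignment. The evidence is limited to one glutamate-bearing amphiphile, whose best condition is a free-flowing solution at pH 7. Make that your starting point, omit added salt, and bracket it with pH 5 and 9. Follow integrated absorbance between 400 and 700 nm for up to an hour, and judge the molecule at its best pH.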